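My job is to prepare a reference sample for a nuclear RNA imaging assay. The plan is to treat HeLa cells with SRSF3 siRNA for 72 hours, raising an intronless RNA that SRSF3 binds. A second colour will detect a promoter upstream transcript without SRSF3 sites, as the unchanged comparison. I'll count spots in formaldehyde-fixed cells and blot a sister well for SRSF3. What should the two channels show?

This assumes that losing a protein affects only what it touches. Yet shared equipment can depend on that protein, spreading the effect well beyond its own targets. Supposedly selective drugs have a similar weakness: one S6K1 inhibitor blocks catalysis but also alters the kinase's phosphorylation, possibly abolishing a second function.

My two RNAs may well share equipment, since promoter upstream transcripts are cleared by the exosome with its adaptor NEXT. Both channels could brighten. I might then blame the probes for poor specificity, or credit the first channel's whole rise to lost SRSF3 binding.

SRSF3 knockdown in HeLa does lower NEXT, though I can't predict how far either RNA will move. I'll add RBM7, ZCCHC8 and MTR4 to the sister-well blot, include RRP40 knockdown to show what impaired decay looks like, and stop assuming that the second channel is constant. If NEXT falls, the sample's description will say that either RNA may accumulate indirectly.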